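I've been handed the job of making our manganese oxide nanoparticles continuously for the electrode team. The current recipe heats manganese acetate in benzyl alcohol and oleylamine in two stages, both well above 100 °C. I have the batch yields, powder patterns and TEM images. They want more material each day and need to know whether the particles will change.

A single stream would probably choke the tubing as oxide forms. With ceria, the answer is to add a water stream and let it boil, which seems to push the organic droplets through. My instinct to add back pressure could cancel that, so I'll start unpressurized.

I only know this to work for ceria. First I'll check that our precursor tolerates water, and drop the idea if it doesn't.

I'll try 0.05 M feed at 2 mL/min, meeting water at 1.5 mL/min in a cold tee. I'll use 1 mm bore fluoropolymer, with 3 m per batch temperature and 3 m for cooling. The outlet gets tied into a vented flask behind the hood shield.

Steam makes volume over flow misleading, so I'll clock a tracer and tune the length by yield. Washed, timed fractions, corrected by thermogravimetry and set against the manganese fed, will tell me recovery and steadiness. I'll also watch for gradual deposits.

Ceria comes out larger this way, so I won't promise matching size or phase until I've compared diffraction and TEM with our batch material.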